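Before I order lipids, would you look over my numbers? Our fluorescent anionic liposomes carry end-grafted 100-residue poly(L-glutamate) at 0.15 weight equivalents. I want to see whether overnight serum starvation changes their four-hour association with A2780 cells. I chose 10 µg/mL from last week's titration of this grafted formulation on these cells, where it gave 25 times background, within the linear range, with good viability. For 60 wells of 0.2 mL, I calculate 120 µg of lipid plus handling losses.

Your calculation is right, so order for 120 µg plus your normal preparation losses. Dose planning goes wrong when a concentration established with bare liposomes is carried over to densely grafted ones, which may associate around ten times less. You titrated the grafted formulation itself in the cells you will use. Any effect of the coating is already included in that reading, and no further multiplier is needed.

Divide the wells between fed and starved cells, spreading both groups across the plate. Include untreated wells for each condition, because starvation may change autofluorescence. Give both groups 10 µg/mL in the assay medium used for your titration, so that serum does not differ during exposure. After four hours, wash and read them with the same settings.

Subtract each condition's own background and normalise to cell number, since starved cultures may grow less. Then divide the starved value by the fed value, and repeat on separate days. That ratio gives the change in association, covering both bound and internalised liposomes.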